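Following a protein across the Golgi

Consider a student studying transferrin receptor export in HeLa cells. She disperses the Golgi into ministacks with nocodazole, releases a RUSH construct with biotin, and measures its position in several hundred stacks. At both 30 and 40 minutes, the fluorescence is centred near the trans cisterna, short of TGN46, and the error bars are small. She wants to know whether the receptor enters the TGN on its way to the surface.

Small error bars establish the mean precisely but leave the distribution unknown. The centre of mass, Σfᵢxᵢ, weights each position by its cargo fraction. One third at the cis marker (0) and two thirds in the TGN (1) yields about 0.67. An apparent trans plateau can thus conceal TGN accumulation, probably because the ER keeps supplying cargo.

Three experiments address this. The first and simplest is to prolong the chase to 60 minutes or more, until the ER is depleted while the Golgi remains detectable. Cargo entering the TGN should then pass galactosyltransferase and approach TGN46.

The second is immunogold electron microscopy during the plateau. Gold is scored by compartment in more than 15 GM130-oriented stacks, with the TGN recognised by shape. Distinct cis and TGN maxima reveal the mixture.

The third compares cellular and secreted forms of a soluble furin substrate by immunoblot. Mainly precursor inside and only product outside supports transit, although some furin lies beyond the TGN.

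Passage is accepted when all three concur. Laboratories have obtained differing results, so test this in your own cells.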